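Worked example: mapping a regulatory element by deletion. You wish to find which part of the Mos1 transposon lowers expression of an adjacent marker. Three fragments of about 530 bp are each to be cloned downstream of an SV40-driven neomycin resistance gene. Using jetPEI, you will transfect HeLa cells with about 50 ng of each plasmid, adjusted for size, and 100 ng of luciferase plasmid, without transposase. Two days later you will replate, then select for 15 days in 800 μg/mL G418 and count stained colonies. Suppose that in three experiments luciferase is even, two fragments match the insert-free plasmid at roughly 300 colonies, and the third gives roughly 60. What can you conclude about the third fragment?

Let's follow the neo gene from tube to colony. First it must enter cells. We have adjusted for plasmid size, and even luciferase argues against poorer delivery or acute toxicity. The other two fragments show that an extra 530 bp is harmless in itself.

Next, most plasmid is degraded or diluted away, while a little integrates. Could our fragment reduce that fraction? It would have to cut integration by about 80%. Without transposase, integration relies on host repair of randomly broken DNA, which is largely indifferent to a short stretch of ordinary sequence. A fivefold effect is unlikely, especially when equally sized neighbours have none.

The integrated gene must then be transcribed, and its RNA must survive and be translated. Here the fragment could repress the promoter or, if it is transcribed, disturb RNA processing or stability. Either would lower marker expression, but colonies cannot tell us which occurred.

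Finally, G418 leaves behind every clone that makes too little enzyme. We are counting clones above a survival threshold, so fivefold fewer colonies need not mean fivefold less expression per cell.

We can conclude that the third fragment cuts stable resistant colony formation about fivefold and most likely contains the element that lowers expression of the adjacent marker. It is sufficient in this construct in HeLa cells, without transposase, and is the right piece to subdivide. To call it a transcriptional silencer specifically, we would show that it works in both orientations outside the transcription unit.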